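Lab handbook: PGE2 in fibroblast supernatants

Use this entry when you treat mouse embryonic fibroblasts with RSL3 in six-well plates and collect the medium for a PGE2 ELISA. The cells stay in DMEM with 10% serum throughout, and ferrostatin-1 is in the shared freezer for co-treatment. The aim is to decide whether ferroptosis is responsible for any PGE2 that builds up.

1. Run vehicle, RSL3, ferrostatin-1 alone, both drugs, and cell-free medium together. Ferrostatin-1 can lower prostaglandin release from healthy cells, so returning to vehicle levels does not establish ferroptosis dependence.
2. Compare RSL3/vehicle with both drugs/ferrostatin-1 alone, using the interaction in a two-way ANOVA on log concentrations. Rescue requires the second ratio to be near one and clearly smaller. Similar ratios leave the question open.
3. Claim release only if RSL3 wells exceed both vehicle and cell-free medium, because dying cells may simply stop consuming the medium's oxylipins.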